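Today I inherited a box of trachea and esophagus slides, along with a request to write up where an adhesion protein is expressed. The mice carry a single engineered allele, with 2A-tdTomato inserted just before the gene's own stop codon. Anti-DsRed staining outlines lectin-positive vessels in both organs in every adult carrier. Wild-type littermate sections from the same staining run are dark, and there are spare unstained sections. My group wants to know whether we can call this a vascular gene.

A stop-cassette reporter has a promoter of its own, so it can make fluorescent protein whether or not the gene of interest was ever active. In Ai65F this can happen without Flp in vessels of the trachea, gut and bladder. Had these slides come from that line, I would call the vessels probable background until I had seen the same organs from reporter-only animals.

These mice, though, have just one engineered allele, and its tdTomato is translated from the gene's own message. There is no separate promoter and no stop cassette to leak. There is also no reporter-only genotype to breed. I can take the red vessels as evidence of expression and do the usual workup.

First, I will match the slides to the genotyping records and image carriers and wild types at the same exposure. The wild types cover autofluorescence and nonspecific antibody binding, which are the relevant backgrounds here.

Second, I will take confocal stacks and add endothelial and mural markers to some spare sections, so that I can say which layer of the vessel wall is red.

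Third, I will set a threshold from the wild-type sections, sample fields using the lectin channel alone, and divide red vessel profiles by all lectin-positive profiles. I will report each organ separately, with the mouse as the unit of replication.

Fourth, I will run in situ hybridization on spare wild-type sections as a routine check that the unmodified gene has the same distribution. Weakly expressing cells might fall below my fluorescence threshold, so I will describe dark cells as having no detectable signal.

Then I will write that the knock-in reports expression in adult tracheal and esophageal vessels. Because tdTomato lingers for a while after it is made, that means current or recent expression. I can start imaging this afternoon.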